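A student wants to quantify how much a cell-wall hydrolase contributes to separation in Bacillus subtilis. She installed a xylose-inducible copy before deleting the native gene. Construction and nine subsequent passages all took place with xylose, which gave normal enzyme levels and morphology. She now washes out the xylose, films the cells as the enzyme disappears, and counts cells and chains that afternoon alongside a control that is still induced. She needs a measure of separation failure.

Passaging can disguise a separation defect when cells spend those passages adapting to the enzyme's absence. These cells had normal enzyme levels until filming, so she can analyse the counts directly.

Each division creates a junction, and each separation removes one. A chain of n cells therefore retains n − 1 junctions. Summing over C chains containing N cells gives N − C junctions, so the number of unresolved junctions per cell is 1 − C/N. She should calculate this once the enzyme is depleted and subtract the induced control's value.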